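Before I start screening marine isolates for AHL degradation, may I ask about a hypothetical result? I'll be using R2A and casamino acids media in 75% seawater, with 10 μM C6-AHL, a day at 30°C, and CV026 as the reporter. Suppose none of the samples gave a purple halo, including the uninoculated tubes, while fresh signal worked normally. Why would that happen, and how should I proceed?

Both media can do exactly that. After a day in either one, with no organisms present, C6-AHL can fail to produce a halo, and every isolate then resembles a degrader.

Nobody knows the reason. The media might be alkaline enough to inactivate the signal, an idea still untested, or they might suppress the reporter's growth or pigment production. Your uninoculated tubes would expose the problem without distinguishing these explanations.

Fortunately, leaving the medium behind helps whichever is true. Raise the isolates in their usual media for 24 hours, harvest by centrifugation, and exchange the liquid for 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL. Following a night of shaking at 30°C, put the supernatants on CV026. Genuine degraders have been found this way, although the two formats haven't been tried side by side, and enzymes secreted before harvest are lost.

Take cell-free PBS with AHL through the same steps. Should its halo be weak, troubleshoot the stock, buffer and reporter and repeat. Once it is strong, score your isolates and confirm the hits.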